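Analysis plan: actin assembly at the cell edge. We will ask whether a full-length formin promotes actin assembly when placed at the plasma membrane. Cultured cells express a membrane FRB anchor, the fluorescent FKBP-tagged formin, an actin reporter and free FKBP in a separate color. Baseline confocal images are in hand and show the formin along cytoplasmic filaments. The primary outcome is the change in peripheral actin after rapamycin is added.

Actin changes will be interpreted only after formin relocation is confirmed. A protein held by filaments may barely reach the anchor, making failed delivery look like inactivity.

A rapamycin-only pilot will decide the protocol. If both FKBP constructs move, rapamycin suffices. If neither moves, we will check the drug and anchor. If only free FKBP moves, we will release the formin from actin.

For release, we will record a baseline and apply 500 nM latrunculin A with 1 µM rapamycin, imaging every minute. Once micron-sized actin nodes and membrane-localized formin appear, at roughly 15–20 minutes, we will wash three times within three minutes in warm medium retaining 1 µM rapamycin. Acquisition will resume immediately and continue for tens of minutes.

For formin and actin, we will divide mean intensity in the outer 1 µm by mean cytoplasmic intensity. Each region will also be reported separately, since cytoplasmic loss inflates the ratio. Controls will undergo the pulse and washes without rapamycin.

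These conditions rest on limited evidence and may need retuning. Conclusions will apply to recovery from depolymerization.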